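Chromatin immunoprecipitation is meant to show how much of a protein sits on DNA. If that protein comes from an inducible gene, degrading the cofactors CBP and p300 can boost its supply. The surplus may mask a loss of binding, making the cofactors seem unnecessary.

Bacterial enzyme reporters can err the other way. An oxidant may switch a promoter on strongly yet yield little enzyme activity, probably because it spoils the enzyme or its synthesis. Each treatment appears to alter the means of observation along with the thing observed.

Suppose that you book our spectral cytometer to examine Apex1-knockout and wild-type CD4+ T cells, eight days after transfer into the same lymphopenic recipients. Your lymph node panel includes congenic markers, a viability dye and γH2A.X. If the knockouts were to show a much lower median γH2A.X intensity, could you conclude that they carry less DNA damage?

Your equivalent of protein supply or enzyme synthesis is the kinase response to breaks and stressed forks. Deleting Apex1 probably weakens it, since abasic sites stay uncut, division slows and damaged cells die. As with the oxidants, the reading would be too low, and failed repair could pass for protection.

You could conclude only that replication and repair signalling was lower. Healthy proliferating T cells are strongly positive, and we would predict that they outshine knockouts, even with abasic sites and apoptosis rising in the latter. Other groups have had mixed results, so check the ratio in every recipient. Add division and DNA-content dyes, since a gap that closes in matched gates probably reflects cycling. For damage itself, book a day-five sort for an aldehyde-reactive probe assay, and include annexin V staining.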